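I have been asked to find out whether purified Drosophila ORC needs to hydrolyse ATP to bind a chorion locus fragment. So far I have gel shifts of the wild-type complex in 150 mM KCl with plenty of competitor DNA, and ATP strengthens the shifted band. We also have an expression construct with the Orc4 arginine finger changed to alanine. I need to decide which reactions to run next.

The natural first move is to purify the mutant and blame any weaker shift on lost hydrolysis. But its budding yeast counterpart, Orc4-R267A, has a binding defect of its own. It looks normal in mild footprinting, yet lacks the roughly sevenfold ATP stimulation of wild type in stringent gel shifts. Wild-type yeast ORC binds well with slowly hydrolysed ATPγS, so blocked hydrolysis does not explain that failure.

My main comparison will therefore be wild-type fly ORC with ATP against the same preparation with ATPγS. The yeast evidence covers one origin, so I must check how the fly proteins behave. I will run both complexes with ATP, ATPγS and no nucleotide, treating the last mixtures with apyrase before adding ORC.

I will calculate shifted/(shifted + free) from the single-ORC band, staying below saturation, and normalise to wild type with ATP on that gel. If ATPγS supports wild-type binding with little turnover, I cannot blame a weak mutant band on lost hydrolysis.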